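How can the right gene fail a perfectly logical test? In male-sterile maize, a mutation that restores pollen ought to appear in every fertile descendant. But new restoring mutations arise elsewhere, and each cross selects for them. One such plant eliminates the true candidate, so geneticists should tolerate a few exceptions and test them separately.

Whenever real cases can fall short of a requirement, enforcing it absolutely throws some away. Relaxing it safely takes a second kind of evidence.

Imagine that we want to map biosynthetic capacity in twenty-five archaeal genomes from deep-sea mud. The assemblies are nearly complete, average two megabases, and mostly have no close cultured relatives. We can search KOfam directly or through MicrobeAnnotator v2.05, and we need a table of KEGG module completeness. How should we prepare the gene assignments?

A profile's score threshold is another absolute requirement, liable to fail on whatever is least familiar. As one exceptional plant sinks a candidate gene, one divergent enzyme can break a module, and we might call an independent organism a scavenger. Only the logic is shared, however. We cannot test proteins by crossing, so our additional evidence will be agreement among hits.

You also need a fact that maize cannot teach you. MicrobeAnnotator v2.05 accepts every hit to profiles without thresholds, inflating completeness. Exclude those orthologs, or require the lowest score achieved by the profile's own building sequences. Keep normal passing hits. For each remaining protein, admit hits down to half the threshold, with e-values up to 1e-5, and assign it only if they name a single ortholog. Support for this comes from bacteria, so treat archaeal gains as provisional until alignments, domains and adjacent pathway genes back them.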